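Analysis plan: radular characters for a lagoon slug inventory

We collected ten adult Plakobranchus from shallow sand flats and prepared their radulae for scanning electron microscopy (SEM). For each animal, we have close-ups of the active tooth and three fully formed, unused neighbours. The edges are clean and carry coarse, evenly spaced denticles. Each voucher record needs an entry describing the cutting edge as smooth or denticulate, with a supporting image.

We will score the cutting edges from the images already in hand.

A few neighbouring teeth can mislead when denticles are fine and the sampled edges look smooth, as can happen with the blade-shaped teeth of Elysia. Other teeth in the same radula, even old ones, may then carry denticles, so a score of smooth calls for SEM along both limbs. Our specimens have coarse, regular denticles that are plainly visible. No entry will rest on a failure to find them, and imaging the remaining teeth could not overturn their presence.

For each voucher, we will match the images to the specimen number, note the positions of the four teeth and record any damage. We will enter the cutting edge as "denticulate, with coarse, regular denticles" and attach the clearest side view of a fully formed tooth, with a scale bar. The methods will state that the description rests on SEM of the active tooth and three unused neighbours. No further microscope time is needed for this character.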